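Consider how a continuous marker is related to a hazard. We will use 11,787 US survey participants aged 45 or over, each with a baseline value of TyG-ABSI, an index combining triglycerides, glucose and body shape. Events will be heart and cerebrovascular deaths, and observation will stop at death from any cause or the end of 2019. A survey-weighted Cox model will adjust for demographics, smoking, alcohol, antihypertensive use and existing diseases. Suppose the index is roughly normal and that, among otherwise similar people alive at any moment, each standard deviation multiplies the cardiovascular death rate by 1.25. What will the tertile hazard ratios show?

Start with where the tertiles lie. In a normal distribution, the cut points fall at about 0.43 standard deviations either side of the mean, and the three groups average about −1.09, 0 and +1.09 standard deviations. The middle group therefore sits 1.09 standard deviations above the lowest, and the highest sits 2.18 above it.

Each standard deviation multiplies the rate by 1.25, so the middle tertile has a hazard ratio of about 1.25 raised to the power 1.09, or 1.28. For the highest tertile, 1.25 raised to the power 2.18 gives about 1.63. These are approximations, because risk varies within each group and adjustment for correlated covariates can narrow the effective gaps slightly.

One might wonder whether deaths from other causes upset this calculation. They would matter if we wanted the proportion of people who eventually die of cardiovascular disease. Here, though, the 1.25 describes the rate among those still alive, and that cause-specific hazard is exactly what a Cox model estimates when other deaths are censored.

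Precision depends on the event count. With roughly a thousand cardiovascular deaths, the 95% intervals would extend about 20% either way, so the top tertile should separate clearly from the bottom, and the middle one less securely.

The tertiles will show a steady rise in cardiovascular mortality, with hazard ratios of 1.0 for the lowest, roughly 1.3 for the middle and roughly 1.6 for the highest.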